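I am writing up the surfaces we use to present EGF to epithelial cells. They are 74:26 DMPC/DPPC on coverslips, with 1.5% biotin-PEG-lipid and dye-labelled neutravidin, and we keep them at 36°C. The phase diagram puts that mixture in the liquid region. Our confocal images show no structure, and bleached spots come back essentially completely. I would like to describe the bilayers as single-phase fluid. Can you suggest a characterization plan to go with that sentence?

Hold that sentence until you have looked at the topography with neutravidin attached. Your diagram applies to lipids alone, and within several degrees of melting, binding the protein can apparently generate gel islands a few hundred nanometres wide or smaller. Your confocal would easily miss them, and anchors would still find their way into a bleached spot.

First, make a series with 65%, 74%, 85%, 92% and 100% DMPC, the last being your fully fluid standard. Keep the coverslips, the 1.5% anchor and the temperature identical, and check by brightness that protein coverage is comparable.

Second, do the experiment that matters most. Put your bare mixture in an atomic force microscope's liquid cell at 36°C and scan areas roughly 3 µm across. Introduce neutravidin to the coverage your cells encounter, leave it for about an hour, and scan again for patches that were not there before.

Third, bleach a uniform circle briefly on each member of the series. Divide the intensity regained by the intensity lost to obtain the mobile fraction. Obtain diffusion from D = 0.224w²/t, using radius w and half-time t. Use several independent bilayers, since the slowing may be only 10 to 20 percent.

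Fourth, graph both values against DMPC content and find where D levels off. Full recovery at that level fits a single phase. Full recovery with consistently lower D points to obstacles, and a decline in both means the fluid is breaking up.

Fifth, check for clumped protein by scanning coated DMPC and by warming and recooling your mixture. Gel patches should be missing from the former and melt reversibly in the latter. This matters because the evidence for gel is indirect and combines measurements on different supports.

Finally, match your wording to the findings. Today you can write "mobile ligands in a connected fluid phase that may contain gel nanodomains". If your conclusions require one phase, move well inside your measured plateau.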